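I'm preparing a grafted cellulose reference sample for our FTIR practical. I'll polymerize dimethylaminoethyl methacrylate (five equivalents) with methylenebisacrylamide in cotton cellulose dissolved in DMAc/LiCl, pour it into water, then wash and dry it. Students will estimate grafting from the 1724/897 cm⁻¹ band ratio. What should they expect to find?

They'll be using a signal common to a whole class of material to measure one member, so any other members present will enlarge the answer. Total DNA from fresh Eimeria parasite preparations misleads similarly, probably because much comes from the host and bacteria.

Your ester band counts crosslinked polymer particles along with grafts, and water locks those insoluble particles inside the cellulose. Expect an impressive ratio, quite possibly over ten times the soluble fraction's, which students would mistake for efficient grafting.

Most of that signal can be microgel, but at about 30 µm it is easily removed beforehand. Keeping water out, dilute the mixture fivefold with DMAc/LiCl, spin for 10 minutes at 1,450 × g, and filter through a 10–16 µm frit. Make your reference by precipitating, washing and drying the cellulose from that filtrate.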